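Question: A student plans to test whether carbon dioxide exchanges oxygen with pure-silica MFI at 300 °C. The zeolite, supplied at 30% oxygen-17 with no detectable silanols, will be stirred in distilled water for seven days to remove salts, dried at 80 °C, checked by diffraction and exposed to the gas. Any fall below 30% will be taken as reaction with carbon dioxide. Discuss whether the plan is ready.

Model answer: The baseline is fixed before a preparative step that offers its own source of the traced element. Wherever bonds are reversibly cleaved, such a step can dilute a label and leave the structure as it was. That dilution is then charged to the treatment that follows.

The wash is such a step, since small amounts of water enter the pores and open Si–O–Si links. It should replace roughly 35% of the oxygen in MFI, leaving about 20% enrichment. The student would report substantial reaction even if the gas did nothing.

The plan therefore needs revising. Neither hydrophobicity nor a lack of detectable silanols prevents a pure-silica zeolite from exchanging oxygen with liquid water, and diffraction cannot certify a label. The student should use salt-free material and keep it dry. If washing is necessary, the washed and dried batch must be reassayed, by comparing its mass-normalised, short-flip-angle oxygen-17 intensity with a known standard. That value becomes the baseline, with several percentage points allowed for uncertainty.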